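Add catalase to honey, watch its antibacterial effect shrink, and you might credit the whole loss to the honey's peroxide, which catalase destroys. But catalase also weakens another antibacterial ingredient, methylglyoxal, by an uncertain route. Whenever one treatment removes two contributions, subtraction awards both to the one you had in mind.

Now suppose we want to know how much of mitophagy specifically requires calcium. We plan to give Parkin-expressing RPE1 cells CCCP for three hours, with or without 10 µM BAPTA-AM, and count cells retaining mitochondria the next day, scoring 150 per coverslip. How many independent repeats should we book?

We too are subtracting, and repeats only sharpen whatever that difference contains. Our catalase is the chelator, and our methylglyoxal is general autophagy, which disposes of the mitochondria. At 10 µM, BAPTA-AM can stall that shared pathway, so we would get a precise overestimate.

Honey permits a rough correction, but here we must change the dose. First test vehicle and 2.5, 5 and 10 µM, with and without CCCP. Give paired wells 200 nM bafilomycin A1 or solvent for two hours, and blot for the autophagosome marker LC3-II. The extra LC3-II with bafilomycin measures flux. Limited evidence favours 5 µM, which slows clearance without detectably impairing flux. Pick a dose whose flux stays near vehicle, and calculate your repeats from its smaller effect on clearance.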